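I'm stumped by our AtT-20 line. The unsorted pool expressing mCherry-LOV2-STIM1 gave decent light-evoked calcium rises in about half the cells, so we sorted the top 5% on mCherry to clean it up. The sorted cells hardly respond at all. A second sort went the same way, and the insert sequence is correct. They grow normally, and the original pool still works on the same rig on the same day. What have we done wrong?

You probably sorted for too much expression. STIM1 actuators relying on endogenous Orai can give smaller responses at higher levels, possibly because channels are scarce. LOV2 caging also leaks, so the brightest cells can have calcium entry in the dark, then adapt to it. Compare them with the pool:

- High resting calcium that falls with EGTA or a CRAC inhibitor indicates dark activity.
- Normal resting calcium with weak thapsigargin-evoked entry suggests adaptation or interference with Orai.
- If both are normal, look for aggregated construct, or blot for free mCherry.

The simplest fix is to return to the pool. Plot response against mCherry, then sort low, middle and upper-middle bins and test each after recovery. I'd bet on low to middle. Shield them from light during sorting and culture, and freeze early. Alternatively, test species-matched Orai1 in your bright cells, since co-expressing the channel can make responses largely independent of expression. If responses remain patchy or fade, screen clones or use inducible expression.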